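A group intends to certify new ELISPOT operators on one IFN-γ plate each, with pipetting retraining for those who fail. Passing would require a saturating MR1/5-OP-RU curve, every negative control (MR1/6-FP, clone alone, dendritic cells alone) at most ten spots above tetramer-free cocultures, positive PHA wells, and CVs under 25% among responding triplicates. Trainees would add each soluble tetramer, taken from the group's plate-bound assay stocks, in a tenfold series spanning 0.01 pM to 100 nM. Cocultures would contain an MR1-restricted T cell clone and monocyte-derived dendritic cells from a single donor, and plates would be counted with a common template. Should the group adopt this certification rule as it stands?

A tetramer in the plate-bound assay sticks to the well, and whatever came with it is washed away before the cells arrive. Added in soluble form, the same stock brings everything in its tube and stays overnight. At 100 nM, that means tens of micrograms of protein per millilitre, sitting beside dendritic cells.

If I follow one of those dendritic cells through the first few hours, it settles, samples the medium and responds to any bacterial products. MR1 is commonly refolded from material made in E. coli, and stocks adequate for coating need never have been cleared of endotoxin. A stimulated dendritic cell can supply IL-12 and other signals that encourage an MR1-restricted clone to release IFN-γ without added agonist. By morning, the highest MR1/6-FP wells could be more than ten spots above background despite perfect pipetting. Any azide in the stocks would also remain, and might bend the top of the agonist curve downward. I don't know that either is present, but their previous use doesn't exclude them.

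Would the other wells reveal the cause? The clone alone, dendritic cells alone and PHA wells would behave normally without tetramer, so the failure could easily look like a trainee's carryover or dilution error. Retraining would then send that person back to the same tubes to fail again.

I am less worried about the rest. A single donor removes differences between donors, and the common template limits counting discretion. Eight concentrations give a plateau a reasonable chance to appear, while restricting CVs to responding triplicates avoids the worst noise from low counts.

I would hold off adopting the rule until an experienced operator has run one plate exactly as proposed, with the same stocks and donor cells. If it passes comfortably, adopt the rule unchanged. If the 6-FP wells rise with dose or the agonist curve collapses at the top, switch to low-endotoxin, preservative-free stocks and obtain a passing reference plate before judging anyone's pipetting.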